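A hasty reader takes every peak of the histone H3.3 to mean that DNA-packaging proteins are being swapped quickly. At some boundaries of silenced fly chromatin, swapping is actually slower than nearby. H3.3 possibly accumulates there because it is preferred and seldom removed.

Likewise, a normal spread of cells across cell-cycle phases suggests normal cycling. But inhibiting the enzyme p97 seems to delay all phases at once, preserving the proportions in a nearly motionless population. Neither snapshot reveals traffic.

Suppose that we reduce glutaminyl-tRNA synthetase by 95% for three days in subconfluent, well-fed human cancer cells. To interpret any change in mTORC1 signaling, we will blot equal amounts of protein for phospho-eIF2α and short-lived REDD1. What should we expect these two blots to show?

Again, something's presence is standing in for its flow:

| Observed | Entry | Exit |
|---|---|---|
| H3.3 | Deposition | Eviction |
| Cells in a phase | Starting it | Finishing it |
| REDD1 | Synthesis | Degradation |

If exit slows along with entry, REDD1 needn't fall, and translation would be wrongly judged intact. The table shows only that this is possible. The actual behavior has to be learned, and remains unexplained: both blots can be unchanged with synthesis down about 70%.

Be prepared, then, for normal bands that exclude nothing. Measure each knockdown's synthesis by two-hour [³⁵S]methionine/cysteine labeling on day three. If it is low, titrate cycloheximide to the same deficit across three days, replacing it daily, and test whether signaling changes similarly. Confirm with lactimidomycin.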